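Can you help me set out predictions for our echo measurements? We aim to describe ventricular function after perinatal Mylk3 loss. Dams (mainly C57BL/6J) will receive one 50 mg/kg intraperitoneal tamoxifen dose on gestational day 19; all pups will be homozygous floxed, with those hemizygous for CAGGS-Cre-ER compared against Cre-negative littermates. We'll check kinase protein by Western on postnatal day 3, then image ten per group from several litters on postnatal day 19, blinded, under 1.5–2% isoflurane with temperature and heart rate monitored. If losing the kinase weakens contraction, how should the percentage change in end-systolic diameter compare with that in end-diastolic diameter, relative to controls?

Mylk3 loss reduces myosin regulatory light-chain phosphorylation. Weaker contraction directly enlarges end-systolic diameter, while end-diastolic diameter grows secondarily through filling and remodelling. Because end-systolic diameter equals end-diastolic diameter multiplied by one minus fractional shortening, any fall in shortening makes its proportional increase larger.

Activated Cre can itself injure myocardium, and Cre-negative littermates do not control for this. However, one transplacental pulse would have to leave substantial dysfunction nearly three weeks later, which is less likely than with repeated direct dosing. It would affect attribution, testable in treated Cre-only pups, without reversing the ordering.

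Tamoxifen can also disturb delivery and nursing, potentially costing litters, but both genotypes share the dam, vehicle and injection. Isoflurane depresses contraction, while cold gel and probe pressure slow small hearts. With equal anaesthesia and monitored temperature and heart rate, these shared exposures should not conceal a clear deficit.

End-systolic diameter should therefore increase by a greater percentage than end-diastolic diameter, which may rise only slightly. As a rough illustration, if shortening falls from 40% to 30% and end-diastolic diameter rises 10%, end-systolic diameter rises about 28%, since 1.10 × 0.70/0.60 is approximately 1.28.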